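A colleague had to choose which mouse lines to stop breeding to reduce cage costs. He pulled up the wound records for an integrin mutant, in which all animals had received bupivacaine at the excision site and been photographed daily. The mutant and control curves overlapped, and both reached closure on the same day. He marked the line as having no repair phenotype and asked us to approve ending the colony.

Keep the line for now. Locally injected bupivacaine can hold back early healing for days and remove the controls' lead without shifting closure day, so dosing everyone does not make it cancel out. Findings on this are sparse and inconsistent, which means he needs to test it here. Randomise both genotypes concurrently to saline or bupivacaine, with alternative pain relief approved by the vet throughout. Compare the genotype gaps in fractional wound area over days 0–5. A gap under saline that shrinks as the drug slows controls would overturn his verdict.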